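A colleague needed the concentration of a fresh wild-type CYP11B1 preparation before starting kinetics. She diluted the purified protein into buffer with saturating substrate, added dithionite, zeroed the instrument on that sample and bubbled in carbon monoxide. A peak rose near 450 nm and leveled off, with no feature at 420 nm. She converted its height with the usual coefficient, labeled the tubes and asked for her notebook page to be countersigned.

The number on those tubes should be treated as a lower bound. Saturating substrate does not make CYP11B1 fully reducible by dithionite, and whatever stayed ferric could not bind CO. Zeroing on the sample then erased that fraction from view. Neither the plateau nor the absence of P420 shows that all the enzyme was counted, and any kcat based on this value is likely to be too high.

She should repeat the measurement with two changes. The first is to replace substrate with 5 mM Cymal-5, which lets the wild-type enzyme convert completely. Other detergents cannot be assumed to work. The second is to blank on protein-free buffer and save absolute spectra before and after CO. When the 448 nm band peaks and no ferric band survives at 392 nm, subtracting the scans gives stock µM as (ΔA450 − ΔA490) × dilution / 0.091 at 1 cm.

If ferric enzyme lingers or P420 develops, she should saturate a fresh, unreduced sample with 400 µM 11-deoxycorticosterone and use A393 × dilution / 0.096. This requires pure protein and a clean high-spin shift, and it may include inactive heme. Her kinetics should be run without Cymal-5, which might compete with substrate.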